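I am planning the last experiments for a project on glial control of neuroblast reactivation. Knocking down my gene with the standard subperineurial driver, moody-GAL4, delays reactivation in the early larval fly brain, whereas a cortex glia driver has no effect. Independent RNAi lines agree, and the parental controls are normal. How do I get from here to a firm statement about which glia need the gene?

Find out what moody-GAL4 labels under your conditions. A day after hatching, it covers most subperineurial glia in the brain and nearly half of neuropil glia. Either group, or both, could explain the delay, and none of your controls distinguishes them. The evidence for those proportions is thin, so measure your own.

Cross the driver to a nuclear reporter, matching your assay's age, diet and temperature. Stain for Repo and image whole hemispheres, keeping nerve cord counts apart. Assign each glial nucleus to a subtype by position and shape before viewing the reporter. Then calculate each subtype's coverage, which is the fraction of its nuclei labeled, and the driver's specificity, which is the fraction of all labeled nuclei that are subperineurial.

Your statement should list every substantially labeled population. To narrow it, repeat the knockdown with more selective drivers, or block it in neuropil glia with GAL80, verifying expression in the same way. If the delay survives when neuropil glia are spared, you have support for a subperineurial requirement.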